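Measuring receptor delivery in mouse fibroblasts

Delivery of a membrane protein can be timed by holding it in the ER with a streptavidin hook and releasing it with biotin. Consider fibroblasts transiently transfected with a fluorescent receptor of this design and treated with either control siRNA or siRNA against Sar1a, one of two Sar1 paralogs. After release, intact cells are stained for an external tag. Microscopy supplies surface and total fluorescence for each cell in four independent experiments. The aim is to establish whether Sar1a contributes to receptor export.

Report transport separately for low, medium and high expressers, and retain the brightest healthy cells. A remaining paralog may handle modest amounts of cargo, so lost capacity can emerge only under heavy load. Because most cells express modestly, pooling dilutes the defect, and an upper brightness limit can conceal it.

Using unsaturated images, divide surface by total fluorescence after subtracting background from each. Include cells without surface signal. Before comparing conditions, set boundaries from each experiment's control totals, for example by calling the top fifth high and halving the remainder. Apply them to both conditions, aiming for at least 50 to 100 cells per class in each.

For every class and experiment, calculate R = median knockdown transport / median control transport. Test log R against zero across experiments, with the high class as the primary comparison. Test load dependence using log R(high) − log R(low).

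This reasoning rests on limited evidence from SEC23A depletion in HeLa cells. Check that it applies to fibroblasts by plotting transport against expression and looking for diverging curves.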